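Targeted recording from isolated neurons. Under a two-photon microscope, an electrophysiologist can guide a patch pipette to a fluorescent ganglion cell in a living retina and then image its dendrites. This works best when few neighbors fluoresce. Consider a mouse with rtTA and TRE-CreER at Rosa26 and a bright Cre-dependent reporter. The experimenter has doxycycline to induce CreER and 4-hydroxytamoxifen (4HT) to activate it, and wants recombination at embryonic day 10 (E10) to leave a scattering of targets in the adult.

The two drugs belong about a week apart. It seems sufficient to induce CreER shortly before it is needed, but a Tet-responsive promoter that sits unused during early development can lose its ability to respond. Epigenetic silencing is the likely, though unproven, cause. When doxycycline begins after about E5, the adult retina may offer no targets, and increasing 4HT does little because its receptor fusion protein is scarcely being made.

Count from the vaginal plug and introduce doxycycline between E2 and E4. A sensible first schedule is 1 mg/mL in drinking water from E3 to E11, with one intraperitoneal 4HT injection at E10. Exposure from conception weakens timing by allowing some recombination without 4HT.

Hold this schedule constant and adjust 4HT until retinas commonly contain 1–50 cells. Use doxycycline-only litters to detect background, and litters given doxycycline from conception plus 4HT as positive controls. Allow for roughly a third of retinas being blank when booking recording time. The window is approximate, so check early against late starts when adopting a new reporter.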